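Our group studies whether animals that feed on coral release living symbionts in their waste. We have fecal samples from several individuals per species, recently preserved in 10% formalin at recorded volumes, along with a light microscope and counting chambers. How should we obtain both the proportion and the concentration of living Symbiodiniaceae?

Your preserved samples can be scored by dye exclusion. Although formalin kills the cells, Symbiodiniaceae that entered it alive reportedly keep trypan blue out during a short stain. Counting whole cells alone would include any that died without falling apart.

1. Put healthy symbionts, heat-killed symbionts and known mixtures through your fixation, storage and the steps below. The evidence is narrow and does not establish performance after long storage, so check that you recover the expected proportions. Resort to intactness only if these controls fail to separate.
2. Homogenize each sample for about five seconds in a fume hood, then collect what passes through 120 µm and 20 µm mesh.
3. Combine 60 µL of filtrate with 40 µL of 0.4% trypan blue for five minutes.
4. Make eight chamber counts, recording golden-brown symbionts as alive at fixation and blue ones as dead.
5. Divide brown by brown plus blue for the proportion. For concentration, multiply brown cells per milliliter by the combined fixative and stain dilution.

Summarize by individual animal. Showing that the cells can grow would require unfixed feces.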